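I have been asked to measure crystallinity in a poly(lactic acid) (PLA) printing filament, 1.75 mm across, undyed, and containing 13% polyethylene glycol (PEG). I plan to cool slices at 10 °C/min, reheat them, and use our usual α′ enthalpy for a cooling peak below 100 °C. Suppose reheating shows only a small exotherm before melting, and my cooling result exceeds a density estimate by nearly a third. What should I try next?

Before repeating scans, I should ask where our default was established. It came from a different composition, and a rule moved like that keeps giving its old population's answers. Programs that count membrane-spanning protein helices offer a warning: some score well generally but poorly within one family, possibly repeating one mistake across similar sequences.

My general benchmark is neat PLA, and my awkward family is the PEG blends, which can crystallize as α below 100 °C. At 95 °C I would be dividing by 81 J/g where 106 belongs. That would explain the excess, and I might wrongly blame the density measurement.

The exotherm is no defence of my default, because α′ can accumulate during reheating without a cold-crystallization peak. I will recalculate the cooling crystals as α, per gram of PLA actually present, since PEG can exude. For reheating, I will hold that fraction constant and assign only the additional enthalpy to α′, up to the exotherm. At 13% PEG this remains an assumption, so I will state it and request diffraction after cooling, which should show α.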